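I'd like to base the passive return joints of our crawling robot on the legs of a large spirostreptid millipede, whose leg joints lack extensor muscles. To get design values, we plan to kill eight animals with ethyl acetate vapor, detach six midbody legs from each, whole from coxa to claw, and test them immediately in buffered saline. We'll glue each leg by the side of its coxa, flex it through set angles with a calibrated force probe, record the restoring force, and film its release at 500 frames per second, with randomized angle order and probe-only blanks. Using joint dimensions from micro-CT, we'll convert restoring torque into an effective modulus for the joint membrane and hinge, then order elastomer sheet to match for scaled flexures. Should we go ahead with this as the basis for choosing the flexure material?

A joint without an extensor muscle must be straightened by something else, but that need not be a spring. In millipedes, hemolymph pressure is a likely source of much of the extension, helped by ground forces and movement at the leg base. Does detaching the leg actually get rid of that pressure? It disconnects the trunk, but a leg kept whole from coxa to claw is still a tube full of fluid with one exit. If the coxa narrows where it meets the body, little may escape during a bend. Your probe would then generate pressure by folding the joints, and that pressure would straighten them when you let go.

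The risk is that fast recoil and tidy force curves would give you a modulus that mostly describes trapped hemolymph. Micro-CT dimensions cannot tell you what carried the load, and a solid flexure would have no fluid to help it.

So hold the elastomer order. On a few fresh legs, compare return from the same bend before and after removing the coxa, then test single joints with the segments on either side cut open, sparing the membrane and hinge. Derive a modulus only from open joints that still spring back promptly. If they barely return, choose the elastomer from the torque your robot needs to overcome weight and friction.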